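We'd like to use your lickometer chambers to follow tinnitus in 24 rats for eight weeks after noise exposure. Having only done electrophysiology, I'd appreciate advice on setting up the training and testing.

I would train the rats to lick during sound and withhold in silence, so that tinnitus appears as increased licking in silence. Keep the same mild, intermittent shock from final training through all eight weeks. Without it, suppression extinguishes and even shams look positive. Allow about four to six weeks for training, and allocate 16 to exposure and eight to sham treatment, balanced by baseline performance.

With ethical approval, restrict water and weigh daily, keeping animals above about 85 to 90 percent of their expected weight. Begin with several days of spout training, then run daily sessions of 30 to 45 minutes. Mix broadband and narrowband sounds at around 60 dB SPL with silence on roughly a quarter of trials. Pair licks in silence with the mildest effective one-second foot shock, usually 0.25 to 0.75 mA. By final training, shock at most half of silent licks, never in the first two seconds, capped at two shocks per preceding sound band and ten per session. Require fewer than one lick per silent trial over four sessions, with steady drinking during sound.

Expose one ear to preserve audibility, and record ABRs before exposure, at two weeks and at the end. Test daily, blind to group, and call tinnitus lasting only when a rat consistently exceeds its baseline and the sham range from week five onward, since early positives often fade.

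Tinnitus-like licking can survive this limited punishment, though apparent recovery may sometimes be relearning. Pilot the schedule in a few unexposed rats first. If you must omit shock, test only at weeks two, four and eight, against time-matched shams. Keep each rat's chamber and session time fixed.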